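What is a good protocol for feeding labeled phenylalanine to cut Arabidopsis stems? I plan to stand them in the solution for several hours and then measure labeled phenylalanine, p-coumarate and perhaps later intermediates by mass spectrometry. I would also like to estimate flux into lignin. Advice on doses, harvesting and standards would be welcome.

Above all, extract the bottom 2 cm separately. In four-week-old Col-0 cut just above the rosette and fed 0.3 mM for six hours, free labeled phenylalanine and p-coumarate are about twenty to thirty times more concentrated there than higher up. Whole-stem extracts dilute the signal and mix unlike tissues. The cause could be capture from the xylem or direct loading at the wound.

1. Feed for six hours from 0.5 mL in a 1.5 mL tube, refilling as necessary. Workable doses are 0.3 mM for phenylalanine and p-coumarate, and 1 mM for later intermediates and flux.
2. Collect the bottom 2 cm, rinse three times, and pool ten segments.
3. For flux, you can harvest a time course and scale the labeled share of released monomers to total lignin. Call the result flux in a fed cut end. At 1 mM, most labeled pools continue rising, new lignin differs in composition, and lignification is probably sped up.
4. If you need upper segments or use other conditions, check the profile first. Feed three replicate sets at your intended dose and duration, rinse, and measure both compounds, labeled and unlabeled, in consecutive 2 cm pieces. Include briefly dipped, rinsed stems to measure carryover. This reveals a gradient without explaining it.
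5. If carryover is high, rinse better and repeat. If labeling is even and well above carryover, use one calibration range. If it falls steeply, analyze and calibrate segments separately.
6. With a steep fall, start by centering upper-segment standards at one-twentieth of the basal concentration. For the 0.3 mM feed, try 0.2–100 nmol/g fresh weight for labeled phenylalanine and 0.02–10 for labeled p-coumarate. After six hours at that dose, each unlabeled compound needs only one range.

Whole stems fed 0.3 mM for 48 hours suffice just to confirm entry into lignin. For your pools and flux, use the base.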